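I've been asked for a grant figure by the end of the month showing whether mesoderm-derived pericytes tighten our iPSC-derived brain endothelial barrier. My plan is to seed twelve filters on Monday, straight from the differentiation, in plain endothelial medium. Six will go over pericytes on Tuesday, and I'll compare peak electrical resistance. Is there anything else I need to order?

I need the ROCK inhibitor Y-27632, even though these cells will never be frozen. Without it, monocultures peak at about half the resistance, however confluent they look. Pericytes bring that peak back, but give no detectable lift to cells plated with inhibitor. My figure could therefore show a doubling that vanishes with one change to the seeding medium, which is a poor foundation for a grant. I'll seed all twelve filters with 10 µM Y-27632, remove it at 24 hours, and then move six over the pericytes.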